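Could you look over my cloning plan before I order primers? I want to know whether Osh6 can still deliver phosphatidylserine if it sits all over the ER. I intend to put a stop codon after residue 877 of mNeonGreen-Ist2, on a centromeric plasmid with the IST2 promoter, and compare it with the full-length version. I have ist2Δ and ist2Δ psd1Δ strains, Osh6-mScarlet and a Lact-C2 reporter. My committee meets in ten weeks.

Keep that construct as a comparison, but do not build the project on it. Without its last segment, tagged Ist2 can mislocalize and appear to aggregate, even at the modest expression you plan. A prenylation anchor rescues it, which suggests that the disordered linker needs attachment at both ends. A transport defect could then simply mean that you had lost functional Ist2.

1. Make your main construct a graft. Fuse Ist2 residues 704–761, which contain the whole Osh6-binding region, to a cytosolic end of a well-behaved ER resident. This is an untested design, so try a couple of carriers in parallel.

2. Hold the site away from the membrane with spacers of about 25 and 40 residues. Too close a site can recruit poorly even when the protein localizes correctly.

3. If you also want to know whether the native anchor matters, replace residues 878–946 with a prenylation anchor. That restores tethering, so it will not send Osh6 to the general ER.

4. Image everything in ist2Δ cells, because endogenous Ist2 could hide defects by dimerizing. Include full-length Ist2 and an ER marker. You want a nuclear ring as well as peripheral ER, whereas patches overlapping a tricalbin indicate contacts. If several transformants show weak signal or stray dots, redesign instead of hunting for a dim one.

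5. Score Osh6-mScarlet recruitment separately, against a binding-site mutant of each graft, since part of the Osh6 pool is normally cytosolic.

6. With constructs that pass, follow Lact-C2 and test growth of ist2Δ psd1Δ cells without ethanolamine, using full-length Ist2 and empty vector as controls.

The aggregation is inferred from microscopy, and other labs' experience is mixed. Your tag may behave differently, so look at your truncation in the first imaging session and judge it for yourself.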